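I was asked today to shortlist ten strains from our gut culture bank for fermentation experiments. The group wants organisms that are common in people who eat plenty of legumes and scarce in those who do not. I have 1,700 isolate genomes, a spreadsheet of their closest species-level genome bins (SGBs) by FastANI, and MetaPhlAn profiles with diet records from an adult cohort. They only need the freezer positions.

The ranking will use MetaPhlAn's labels, while the freezer positions hang on FastANI's. My shortlist is only as good as that link. Marker detection can put a whole bin's isolates under a different SGB from their closest genome, even with the same release. I could thaw the wrong organism, or overlook our best candidate.

Checking just the ten winners would not find candidates already lost through a wrong label. So I'll draw four random genomes from every bin, plus everything that failed the FastANI cutoff. Four is an untested choice, and I can profile more to see whether the calls hold. Each genome gets its own simulated reads, at tenfold coverage and the cohort's read length, followed by MetaPhlAn with the cohort's version, database and settings.

Where a bin unanimously comes back as another SGB, I'll rename all its isolates. Split bins need every member profiled and assigned separately. Cutoff failures become eligible under whatever label the profiler gives them, and genomes unassigned by both drop out.

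With both labels and my decisions saved, I can join on the printed identifiers, rank by diet association and pick the tubes.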